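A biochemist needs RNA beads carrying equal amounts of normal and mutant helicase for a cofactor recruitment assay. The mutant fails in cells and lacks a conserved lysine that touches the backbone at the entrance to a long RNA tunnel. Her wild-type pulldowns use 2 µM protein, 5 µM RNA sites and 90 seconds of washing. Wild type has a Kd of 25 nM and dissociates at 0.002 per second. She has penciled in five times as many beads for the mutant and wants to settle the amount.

The required scale is wild-type recovery divided by mutant recovery. Protein is recovered only if it first binds and then survives washing, so we derive each factor.

Let P be total protein, R total sites and C the complex. At equilibrium,

Kd = (P − C)(R − C)/C.

Writing S = P + R + Kd gives C² − SC + PR = 0. The smaller root is the physical one, so the bound fraction is

f = C/P = [S − sqrt(S² − 4PR)]/(2P).

Her wild type has f = 0.99. At ten times the Kd, f is still 0.93, because free sites remain far above Kd.

During washing without rebinding, dC/dt = −koff × C. Overall recovery is therefore

Y = f × exp(−koff × t).

For wild type, Y is about 0.83. Doubling both koff and Kd gives 0.69, calling for 1.2 times as many beads. Raising both tenfold gives 0.15, calling for roughly five times as many.

Her penciled figure thus assumes about tenfold faster release. The structure gives little reason for that, since the tunnel keeps every contact except one at its entrance. Conservation and cellular failure appear nowhere in the equations. A large loss would be more credible with a small interface, a buried or base-specific contact, multiple substitutions, misfolding or marginal starting affinity.

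She should begin with equal amounts of beads. Otherwise she could supply four or five times too much mutant and conceal a recruitment defect, which is a real possibility because an exposed lysine may also contact the cofactor.

These mutant values are illustrative, and reports from different labs are mixed. She should run a small pilot, quantify recovery against input and adjust by the measured ratio. Matching bands will establish matched loading. To compare affinities as well, she should measure association and dissociation by biolayer interferometry.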